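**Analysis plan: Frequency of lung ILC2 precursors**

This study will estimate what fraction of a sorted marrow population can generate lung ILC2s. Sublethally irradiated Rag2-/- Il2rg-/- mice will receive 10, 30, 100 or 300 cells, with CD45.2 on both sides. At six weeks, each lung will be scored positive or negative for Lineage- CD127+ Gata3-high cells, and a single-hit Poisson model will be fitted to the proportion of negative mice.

Scoring on Gata3 alone could turn negative mice positive and inflate the estimate, because some ungrafted hosts carry a few such cells, lacking ST2 and CD25. As detection is inconsistent across laboratories, we will examine about three irradiated, uninjected hosts beside wild type, at the recipients' acquisition depth.

If that background appears, we will require both markers as a working definition of mature donor ILC2s. Lungs clearly above the controls will score positive. Those near background, or with only marker-negative cells, will enter the fit as positive only if genotyping sorted cells confirms donor origin.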